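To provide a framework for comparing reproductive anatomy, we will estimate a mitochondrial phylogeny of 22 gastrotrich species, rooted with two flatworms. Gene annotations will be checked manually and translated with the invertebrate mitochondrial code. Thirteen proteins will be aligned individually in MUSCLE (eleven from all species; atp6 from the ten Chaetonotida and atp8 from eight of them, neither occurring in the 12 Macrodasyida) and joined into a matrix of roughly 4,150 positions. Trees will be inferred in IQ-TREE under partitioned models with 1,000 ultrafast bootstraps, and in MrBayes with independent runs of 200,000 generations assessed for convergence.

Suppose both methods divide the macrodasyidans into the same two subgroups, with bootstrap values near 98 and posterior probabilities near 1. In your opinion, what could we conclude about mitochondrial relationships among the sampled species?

My first thought is whether the missing atp6 and atp8 could manufacture this split. Together they make up roughly 300 of the 4,150 positions, and both programs treat their absence as unknown data, so shared gaps do not count as shared characters. All twelve macrodasyidans lack them equally, leaving over 90% of the matrix to resolve their relationships. With partitioned models, any indirect effect through branch lengths should be far too small to create a division this strong.

Next I wonder what the routine translation step does to the outgroups. Most flatworms read AAA as asparagine and ATA as isoleucine, whereas the invertebrate code gives lysine and methionine. I would use the appropriate code for those two species, but the error would affect only a modest fraction of outgroup residues. With ten chaetonotidans also anchoring the base of Macrodasyida, it is unlikely to rearrange that group.

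Could the models instead be grouping species with similar amino acid composition or fast rates? Both methods would share that bias, so their agreement cannot exclude it. However, it would take a pronounced difference that tracks the two subgroups, and nothing given suggests one. I would look at the branch lengths and composition results that IQ-TREE already produces, without presuming an artefact.

Provided the MrBayes runs converge, I would conclude that the sampled macrodasyidans form two strongly supported mitochondrial lineages under these models, and that the absent ATP synthase genes do not explain the split. That is a reasonable framework for comparing reproductive anatomy. Relationships within each subgroup depend on their own support values, and because the genes are linked, the tree represents one mitochondrial history, which would need nuclear evidence before being treated as the species tree.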